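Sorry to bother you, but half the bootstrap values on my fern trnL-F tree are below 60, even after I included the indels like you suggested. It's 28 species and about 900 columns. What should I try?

Your best move is probably to add another locus. One trnL-F region often has too few informative changes to resolve 28 species, and indels usually add only a handful.

Before ordering primers, look at where the weak nodes fall:

- If they sit on very short branches, you need more data. Try rps4-trnS and trnG-trnR for close relatives, or rbcL and atpA for deeper splits. Check GenBank first, then concatenate the plastid regions with a partition for each.
- If the alignment looks ragged, realign with MAFFT L-INS-i and exclude ambiguous stretches. Leave length changes in single base runs out of the indel coding, since they arise repeatedly.
- If one or two species jump between bootstrap trees, they can lower support throughout. RogueNaRok will identify them, so you can check their reads and rerun without them.
- If the weakness is near the root, try a closer outgroup.

I'd start by realigning and running IQ-TREE with model selection, a separate binary partition for indels and 1,000 standard bootstraps. It also reports the number of parsimony informative sites, and only a few dozen would point to limited signal.

If more sequencing isn't possible, collapse nodes below 50 and base your conclusions on those at 70 or above. A partly resolved tree is a normal, reportable result for one marker.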